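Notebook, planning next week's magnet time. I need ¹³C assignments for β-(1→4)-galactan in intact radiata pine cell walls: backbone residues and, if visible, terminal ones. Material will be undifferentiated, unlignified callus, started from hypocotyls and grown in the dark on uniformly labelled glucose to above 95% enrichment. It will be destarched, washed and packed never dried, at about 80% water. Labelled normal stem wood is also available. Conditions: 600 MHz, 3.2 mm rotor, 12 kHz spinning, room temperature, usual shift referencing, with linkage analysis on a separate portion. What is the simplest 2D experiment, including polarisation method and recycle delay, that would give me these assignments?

First I need the polymer to be in the rotor. In pine wood, abundant β-(1→4)-galactan is a feature of compression wood, so my normal stem wood would offer very little. Callus has primary walls rich in pectin, where galactan occurs as side chains of rhamnogalacturonan I. That makes it the better sample, and the linkage analysis will show how much is there.

Next is whether those chains will give signal. Cross polarisation favours rigid material because it needs dipolar couplings that survive molecular motion. In unlignified walls at 80% water, galactan should be very mobile, so I would mostly see cellulose. Direct polarisation avoids that dependence. Mobile sugar carbons typically relax in about a second or less, so a two-second delay recovers most of their signal while partly saturating cellulose. This distorts the proportions, but I only need peak positions. Lignin-stiffened galactan might be suppressed too, but this callus has no lignin.

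The same motion makes dipolar mixing inefficient, whereas one-bond scalar couplings are unaffected. Above 95% enrichment, nearly every carbon has a labelled neighbour, and narrow lines should survive the echo delays. Spinning at 12 kHz corresponds to about 80 ppm here, well beyond any separation between bonded galactose carbons, so rotational resonance is no concern.

That leaves crowding. Starch has been removed, and mobile arabinan has its anomeric signal near 108 ppm, clear of galactan near 105. Following the bonded pairs should separate backbone C4, around 78 ppm, from terminal C4, around 69. Long chains have few ends, and other polymers carry terminal galactose, so those assignments may stay tentative without compromising the backbone.

I'll run a directly polarised, refocused ¹³C J-INADEQUATE on the callus with a 2 s recycle delay and ordinary proton decoupling, under the conditions already planned. I have little doubt that it will give all six backbone carbons, and I'd put the terminal residues at somewhat better than even. Nothing here justifies booking a second experiment.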